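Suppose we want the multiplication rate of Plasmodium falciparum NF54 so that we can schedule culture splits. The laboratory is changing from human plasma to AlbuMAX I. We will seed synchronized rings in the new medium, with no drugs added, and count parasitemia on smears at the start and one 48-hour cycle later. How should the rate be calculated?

Each cycle multiplies the starting parasitemia by the number of successful new infections per parasite, R. Thus P48 = R × P0, and R = P48 / P0.

Prenol supply enters this relationship when fosmidomycin restricts isoprenoid synthesis, because salvaged lipid then covers part of the shortfall. These cultures receive no drug. They make their own isoprenoids and grow normally without salvage, so the calculation needs no prenol control or delipidated arm. Use ordinary AlbuMAX medium, average the ratio over replicate flasks, and schedule the splits from it.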